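A protease biochemist would naturally assume that removing a catalytic aspartate removes only catalysis. In an intramembrane protease, however, that residue can also help bind and shelter an intact partner. When the mutant stops sustaining the partner's level, cleavage receives credit for work done by binding.

Replication researchers face a similar trap with Orc4-R267A, a yeast mutation intended to halt ATP hydrolysis while sparing attachment to DNA. In demanding binding assays, ATP no longer improves that attachment either, so hydrolysis looks more important than it is. Whenever activities share structure, a supposedly selective change may reach several of them.

This bears on a common request in our lab.

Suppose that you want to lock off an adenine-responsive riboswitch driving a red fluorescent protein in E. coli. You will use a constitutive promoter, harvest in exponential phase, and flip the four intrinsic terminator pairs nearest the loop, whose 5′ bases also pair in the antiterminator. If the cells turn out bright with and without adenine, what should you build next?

Those four bases do double duty, as the aspartate does. You intend to remove antitermination, but termination, like binding in both examples, may go with it. In this case the second loss reverses the expected result, tempting you to abandon the model or mutate harder.

Four loop-end flips can be enough to make a terminator leak, although its pairing, GC content and U-tract are unchanged. Why is not established, so find the usable range by measurement.

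1. Make one-, two- and three-flip mutants from the loop end, and a stepwise series from the opposite end of the overlap.
2. Remove the aptamer and upstream antiterminator strand from a copy of each, including the original mutant and wild type.
3. Measure these beside the full switches, with and without adenine. A bright switch with a leaky terminator is no evidence against the model.
4. Keep the smallest mutants that terminate normally and stay off in both conditions.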